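Anchoring enzymes on the fat droplets of yeast is meant to raise output by bringing the steps of a pathway together. Yet two enzymes that each help when anchored alone can yield less together than the better one does by itself, probably because the droplets have only so much surface.

In mass spectrometry, peptides are identified by matching spectra to a list of predicted sequences. Lengthening the list with doubtful predictions can reduce correct identifications, because each spectrum gets one winner, and a wrong candidate can take it. In both cases, the claimants multiply while the thing they claim stays fixed.

**Exercise**

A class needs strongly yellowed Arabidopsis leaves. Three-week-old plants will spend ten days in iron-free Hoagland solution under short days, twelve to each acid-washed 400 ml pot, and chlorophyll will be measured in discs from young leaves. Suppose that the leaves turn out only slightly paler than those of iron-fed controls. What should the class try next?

**Solution**

Twelve plants draw on one small volume. As with droplet surface or a spectrum, each extra claimant leaves less for the others, so any response that depends on the shared supply weakens.

It is tempting to think only of trace iron, and add plants to exhaust it sooner. But they share every other nutrient too, and here a fact of plant physiology is needed. Iron-starved roots induce transporters that also admit manganese and zinc, and these metals appear to cause part of the yellowing. With a twelfth of a lone plant's supply, each plant stays greener, and the class might wrongly blame iron contamination.

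Crowding weakens chlorosis, so repeat with one plant per 400 ml, and replicate by adding pots. If space is short, 100 ml per plant still gives clear symptoms. Omit only iron, keeping manganese and zinc at full Hoagland strength. Give the controls the same density and schedule of solution changes. If yellowing remains weak, measure leaf manganese, zinc and iron before hunting for contamination.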